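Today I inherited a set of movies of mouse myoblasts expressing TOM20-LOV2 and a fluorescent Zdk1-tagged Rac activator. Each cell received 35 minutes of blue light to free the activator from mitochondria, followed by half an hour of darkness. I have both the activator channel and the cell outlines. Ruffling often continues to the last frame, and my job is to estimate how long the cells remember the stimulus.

A quick estimate could count continuing stimulation as memory. This anchor tends to aggregate, so cargo may stay cytosolic long after LOV2 reverts. Evidence beyond GEF-H1 is lacking, so I must check our cargo directly. I will calculate (lit − final)/(lit − baseline) from each cell's bleach-corrected cytosolic signal, time ruffling only where this approaches one and mitochondria refill, and report the number dropped. If few qualify, we should repeat with moxBFP between coiled-coil linkers separating TOM20 from LOV2, filming twice the cells needed because about half may still fail.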